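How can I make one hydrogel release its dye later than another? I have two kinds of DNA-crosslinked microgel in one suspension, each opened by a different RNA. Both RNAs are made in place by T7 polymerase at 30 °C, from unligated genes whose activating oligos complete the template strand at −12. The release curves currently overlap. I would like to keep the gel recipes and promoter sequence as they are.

Move the break to the non-template strand in the gene for the later gel. Make its template strand a single piece that includes the docking arm, split the opposite strand at −12, and redesign the activator to provide the upstream non-template bases. It should dock stably and be present at no less than the gene concentration.

Leave the early gene alone. With its continuous non-template strand, it should already transcribe at close to the intact rate. The two arrangements look interchangeable on paper, but the non-template break slows RNA output enough to stretch a response about twofold. Diluting the polymerase, the obvious alternative, would hold back both gels.

Don't assume that dye release will take exactly twice as long. That estimate has only a small evidence base, and diffusion and gel breakdown add their own delays. Try both versions of the late gene with the same transcript and enzyme lot, plus intact and unactivated controls. Compare early slopes with a solution reporter, then measure onset and half-release times in the gels.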